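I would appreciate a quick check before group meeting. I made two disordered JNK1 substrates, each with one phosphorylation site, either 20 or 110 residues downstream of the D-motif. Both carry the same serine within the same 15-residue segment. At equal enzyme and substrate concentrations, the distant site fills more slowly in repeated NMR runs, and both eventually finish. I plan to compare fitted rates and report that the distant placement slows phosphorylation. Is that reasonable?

Yes. That reading misleads when near and far sites differ in sequence, because JNK1's preference for serine over threonine, and for certain flanks, outweighs spacing at roughly 13 to 43 residues downstream. Your sites share the same acceptor and surrounding segment, so those preferences cannot explain the difference.

Fit both curves to p(t) = 1 − exp(−kt) and report the rate ratio, with its uncertainty, as an effect of placement in this scaffold. Labs have had mixed results on spacing, so check that the difference exceeds your replicate scatter.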